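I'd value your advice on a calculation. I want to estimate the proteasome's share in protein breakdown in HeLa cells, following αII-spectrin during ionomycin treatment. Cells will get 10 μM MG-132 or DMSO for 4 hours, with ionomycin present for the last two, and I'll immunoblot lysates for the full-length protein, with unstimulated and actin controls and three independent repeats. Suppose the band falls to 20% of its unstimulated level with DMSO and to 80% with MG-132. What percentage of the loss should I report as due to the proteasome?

The arithmetic is simple. You lose 80 percentage points with DMSO and 20 with MG-132, so the drug prevents 60 of 80, or 75% of the loss. Assigning that to the proteasome requires MG-132 to spare any other protease that removes the band.

That is the difficulty here. Ionomycin raises cytosolic calcium and activates calpain, and αII-spectrin is a classic calpain substrate. A single cut removes it from the full-length band, and calpain typically leaves fragments of about 150 and 145 kDa. MG-132 is a peptide aldehyde that also inhibits calpain, and 10 μM with two hours of pretreatment is enough to expect substantial inhibition. This off-target effect would often be a small caveat, but here the stimulus and substrate both select for calpain. Spectrin is normally long-lived, so losing 80% in two hours fits calcium-triggered cleavage much better than proteasomal turnover. Calpain inhibition could account for the entire rescue.

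Caspase-3 can also cut spectrin if the cells become apoptotic, although it is less likely to dominate this quickly. A fragment near 120 kDa would reveal its contribution.

I would not report any percentage as proteasomal. Report that MG-132 prevented 75% of the ionomycin-induced loss, most likely by inhibiting calpain, with the true proteasome share undetermined and probably small. To separate them, repeat with a selective proteasome inhibitor such as epoxomicin, confirming that ubiquitin conjugates accumulate, alongside calpastatin overexpression or CAPNS1 knockdown, and blot for the fragments. I expect calpain blockade to preserve the band and epoxomicin to do little. Even then, the figure would describe spectrin under calcium stress, and could not be extended to overall protein breakdown in HeLa cells.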